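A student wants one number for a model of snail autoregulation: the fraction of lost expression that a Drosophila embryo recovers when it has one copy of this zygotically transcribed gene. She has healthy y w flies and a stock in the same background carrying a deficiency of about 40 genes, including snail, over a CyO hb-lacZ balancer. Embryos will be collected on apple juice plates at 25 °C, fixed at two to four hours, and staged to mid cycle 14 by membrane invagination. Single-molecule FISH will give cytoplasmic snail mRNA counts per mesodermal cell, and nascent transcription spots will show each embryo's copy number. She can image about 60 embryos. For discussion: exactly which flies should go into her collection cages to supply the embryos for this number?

We need the ratio R of mRNA counts in one-copy embryos to counts in normal two-copy embryos. Without compensation R is 0.5, so the fraction recovered is 2R minus 1, and any error in R is doubled.

The easy course is to cage the deficiency stock by itself, but then our two-copy embryos would be CyO homozygotes, a poor standard for normal expression. Every mother would also be missing a copy of about 40 genes, some of which might contribute to the egg. We avoid both problems by crossing y w females to males carrying the deficiency.

Can those males come straight from the balanced stock? That is the usual cross, and balancer siblings are good controls when we are scoring a clear mutant phenotype. Here, though, they would set the denominator of a quantitative measurement. Every control would get one snail copy from CyO, a multiply inverted chromosome that keeps its own variants even when the rest of the stock matches y w. Its snail output may be normal, but seeing two transcription spots would not establish that. If, for illustration, it made 20% less, a gene with no compensation would give R equal to 1 divided by 1.8, and we would report 11% recovery. Imaging more embryos would not remove that bias.

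We don't need the balancer's lacZ marker, because nascent spots already give copy number, and reading many mesodermal nuclei keeps a temporarily silent allele from misleading us. Removing CyO costs one generation, about ten days at 25 °C. We could instead use a separate y w cage for controls, but siblings share mothers, fixation and hybridization. The other deleted genes remain a possible zygotic influence in any cross of these stocks, so the number strictly describes this deficiency.

We can be confident that the extra generation is worthwhile. She should cross the deficiency stock to y w, collect the straight-winged sons, which carry the deficiency over a normal chromosome, and cage those males with virgin y w females. Her 60 embryos should then include about 30 with one copy and 30 with two, all free of the balancer.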